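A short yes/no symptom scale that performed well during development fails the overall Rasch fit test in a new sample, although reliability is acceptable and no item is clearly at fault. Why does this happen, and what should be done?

Usually, several small departures from the model add up to a significant total. Development results are optimistic because items were selected to fit that sample, and a larger sample detects smaller flaws. Reliability can stay acceptable because it reflects how well people are separated, whether or not the model fits.

The next candidates are related symptoms depending on each other, items working differently in a new population, language or setting, and a second dimension, such as physical versus emotional symptoms. Data handling can also spread misfit across items when blanks are imputed or scored "no". In particular, filling in the likeliest answer for that person and item removes variation the model expects, so a sound scale can fail even if the blanks fell at random.

Check the data first because that is quickest, and refit the raw responses with blanks left missing. Then look for residual correlations more than about 0.2 above the average, and combine dependent items into one partial credit item. Test differential item functioning by sample and key subgroups, allowing separate difficulties where shifts exceed about 0.5 logits. Use conditional tests or a parametric bootstrap, since ordinary item-trait chi-squares reject too often with short scales and large samples.

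If the departures are small and adjustments barely move people's scores, keep the scale and report the misfit. If item slopes really differ, a two-parameter or Mokken model is a better fallback than deleting items until the test passes.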